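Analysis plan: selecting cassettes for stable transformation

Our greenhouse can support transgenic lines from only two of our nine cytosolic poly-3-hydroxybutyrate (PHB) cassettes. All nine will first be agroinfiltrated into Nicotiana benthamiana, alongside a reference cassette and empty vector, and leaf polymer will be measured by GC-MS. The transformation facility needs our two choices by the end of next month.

Selection will use leaves re-infiltrated in the same areas on day 5 and harvested on day 13, with controls treated identically. Cytosolic PHB accumulates slowly and can be undetectable at days 3–5, when reporters peak, so sampling then could leave us choosing between blanks. Damage will be recorded, but presumed toxicity will not bring the harvest forward. We will nominate the two highest producers only if the reference exceeds both empty vector and the quantification limit. This schedule is workable but not optimized, and we will shorten it only if a pilot finds measurable polymer sooner.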